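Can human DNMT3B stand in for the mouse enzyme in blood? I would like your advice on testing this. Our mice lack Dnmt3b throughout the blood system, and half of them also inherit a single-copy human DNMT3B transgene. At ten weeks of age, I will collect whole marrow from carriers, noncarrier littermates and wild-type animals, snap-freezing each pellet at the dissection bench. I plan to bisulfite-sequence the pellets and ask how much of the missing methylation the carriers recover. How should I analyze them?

Most people would begin by comparing carriers directly with their noncarrier littermates, and here that is right.

Fresh mutant marrow becomes a misleading baseline when the rescued cells have been cultured. After two weeks in cytokines, Dnmt3b-null mouse cells given only empty vector have more methylation at their hypomethylated regions than fresh mutant marrow, which is why those experiments need a time-matched empty-vector arm. Your marrow is all frozen whole at dissection. It has no opportunity to remethylate in a dish, and no depletion or culture step can enrich its more methylated cells.

Define the hypomethylated regions from noncarriers versus wild type, and calculate each mouse's mean methylation over that set. Subtract the noncarrier mean from the carrier mean, treating animals as replicates. To obtain the fraction restored, divide this gain by the wild-type mean minus the noncarrier mean.

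Sequence the three groups you proposed, and credit the human transgene with the carriers' gain over their littermates.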